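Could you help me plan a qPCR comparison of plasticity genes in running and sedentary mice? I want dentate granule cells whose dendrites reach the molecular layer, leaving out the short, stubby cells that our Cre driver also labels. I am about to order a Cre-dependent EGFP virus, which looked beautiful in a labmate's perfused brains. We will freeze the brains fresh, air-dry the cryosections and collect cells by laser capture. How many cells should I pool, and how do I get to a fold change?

Change the virus order first. Your comparison depends on seeing dendrites in unfixed sections. Freezing and thawing damage membranes, and soluble EGFP disappears within seconds to minutes during air-drying, apparently by leaking out. Fixation hides this problem in perfused brains. Farnesylated GFP is lost too, and a nuclear reporter shows no dendrites.

1. Order Cre-dependent eNpHR3.0-YFP or ChR2-YFP. These multipass transmembrane fusions still outline somata and dendrites after drying, ethanol and xylene. Check that no 2A or IRES separates the opsin from YFP.
2. Adjust the dose to label about 10% of cells, so that dendrites stay distinguishable.
3. Pilot the entire unfixed procedure on your own slides and microscope, since the evidence for retention is qualitative.
4. Cut 10–12 µm sections and air-dry for five minutes. Just before capture, use 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute.
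5. Select cells by their dendrites at about 40× and capture the somata before they bleach. Collect unlabeled neighbors separately.
6. Lyse each batch within about an hour. Pool 100–300 somata per mouse on one column, expecting roughly 2–3 pg of RNA per soma, and amplify with a low-input kit.
7. Check cell-type markers and reporter mRNA. About tenfold reporter enrichment over neighbors is achievable, with some contamination from overlapping somata. Measure RNA integrity on a separate pool of several thousand cells.
8. For each mouse, subtract reference Ct from target Ct. Subtract the sedentary mean from the runner mean to get ΔΔCt. With efficiencies near 100%, fold change is 2^(−ΔΔCt).

Give both groups the same construct, because a functional pump or channel could affect your transcripts.

If you later need only somata, EGFP may suffice. Pilot embedding the tissue fresh and keeping sections frozen until rapid dehydration. That handling is untested for dendrites.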